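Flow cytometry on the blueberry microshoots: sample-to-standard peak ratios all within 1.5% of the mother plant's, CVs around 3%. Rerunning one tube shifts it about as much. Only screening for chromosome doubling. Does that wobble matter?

No, that is ordinary measurement noise, as your rerun shows. Doubling would raise the sample-to-standard ratio by about 100%, and CVs around 3% are good for blueberry. Score these shoots as the same ploidy as the mother plant.

For the rest of the screen:

- One run per shoot is enough, with the standard chopped alongside the sample, about 5,000 nuclei and CVs under 5%.
- Glance at the position twice that of the main peak. A small G2 peak is normal, but one much larger than in comparable untreated shoots suggests a mixoploid and deserves a fresh leaf.
- Make sure the standard's peak doesn't sit where a doubled peak would fall.
- Retest any doubled shoots on new growth after rooting, since chimeras can revert.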